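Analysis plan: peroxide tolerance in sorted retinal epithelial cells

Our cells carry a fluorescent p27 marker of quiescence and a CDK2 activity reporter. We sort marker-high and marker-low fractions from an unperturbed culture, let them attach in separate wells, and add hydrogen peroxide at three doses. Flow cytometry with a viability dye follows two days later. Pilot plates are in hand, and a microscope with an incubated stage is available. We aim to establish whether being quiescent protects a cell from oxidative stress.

Rationale. The sort records only where a cell started. Stress can drive anywhere from a fifth to nine tenths of cycling cells into quiescence, and these tend to outlive cells that keep cycling. For a converting fraction f:

S(initially cycling) = f × S(converting) + (1 − f) × S(persistent).

If converters survive like quiescent cells and three quarters convert, only a quarter of the survival gap remains visible. We will therefore follow cell state after dosing.

Acquisition. Both fractions will be imaged every 12 minutes, from 16–24 hours before peroxide until 48 hours after. We will measure the cytoplasmic-to-nuclear CDK2 reporter ratio in every cell and descendant.

Primary classification. Each cell present at dosing founds one lineage, which is already quiescent if CDK2-low then, converting if it later loses activity or produces low daughters, and persistent if it stays active. Low daughters remain at or below 0.5 from three hours after anaphase. Without mitosis, a fall below 0.6 counts as conversion. We will calibrate these cutoffs on untreated traces and fix a rule for discordant sisters before scoring.

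Outcome. Death is nuclear condensation without division, and a lineage ends with its last member. For each dose, we will report three Kaplan–Meier curves, the class shares and the sorted-fraction comparison.

Sensitivity analyses. Because division gives lineages extra chances, we will recalculate survival with each cell's weight halved at division. Because early deaths default to the persistent class, we will also classify living cells at a fixed time after most conversions and compare only later survival. Reporter drops just before death will be ignored.

Genetic check. Wild-type and p21-knockout cells, which lack spontaneous quiescence, will receive peroxide or vehicle. Extra knockout death beyond baseline would support protection without proving it, since p21 has other functions.

Scope. The supporting evidence comes from one epithelial line, so we will measure f ourselves and use two groups if conversion is rare. We will make no claim about long-term regrowth.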